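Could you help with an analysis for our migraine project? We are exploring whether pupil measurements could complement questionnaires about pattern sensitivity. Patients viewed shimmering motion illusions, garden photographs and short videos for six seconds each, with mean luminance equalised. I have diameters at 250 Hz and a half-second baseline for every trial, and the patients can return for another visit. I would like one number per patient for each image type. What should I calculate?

A quick average that skips the first second or two could report dilation to your illusions when the pupil actually constricted and recovered. Luminance-matched categories can diverge from about 350-500 ms, inside the period often dismissed as light reflex.

Make your main number the mean of diameter minus baseline over all six seconds, for every image type. Because that long average dilutes a dip, prespecify means for 0-2 and 2-6 seconds too. Fit diameter = a + b × time at roughly 400-650 ms and compare slopes within patients, reading negative values as constriction. Plot complete traces and report whether removing the first second alters your answer.

The timings rest on little evidence and may differ in migraine or with brighter onsets, so check them in pilot recordings.

At the return visit, add similar patterns that do not shimmer, matching luminance, colour, contrast and spatial frequency. Afterwards, collect motion ratings and compare patients who did and did not see each image move, checking that fixation was equally steady. Until those controls support perception, describe any difference as stimulus-specific.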